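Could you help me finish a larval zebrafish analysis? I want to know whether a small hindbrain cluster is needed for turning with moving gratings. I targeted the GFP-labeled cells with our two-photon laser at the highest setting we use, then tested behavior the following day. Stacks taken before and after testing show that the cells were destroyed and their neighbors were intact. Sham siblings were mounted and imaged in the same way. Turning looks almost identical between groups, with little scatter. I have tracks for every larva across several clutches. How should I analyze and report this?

An ordinary comparison of ablated and sham larvae will answer your question.

A negative result at high laser power needs extra care when light controls living neurons through an opsin. There, a behavioral effect can be present under weak illumination and disappear under strong illumination, so several doses with matched controls are needed. Your stacks show that the cells were dead before the assay began. The laser was not setting their activity during behavior, and reducing its power would mainly risk leaving some alive. Go ahead with the data you have.

1. Decide which larvae to include from the stacks and general health, without looking at their turning scores. Apply the same health criteria to shams.

2. Calculate one score per larva, such as turns in the direction of grating motion divided by all turns. Individual swim bouts are not independent replicates.

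3. State the smallest deficit that would matter biologically. Justify it independently of the difference you observed, and disclose that you chose it after collecting the data.

4. Estimate the ablated mean minus the sham mean, with clutch as a blocking factor, and report a 95 percent confidence interval.

5. Compare that interval with your threshold. If it excludes a meaningful deficit, you have an informative negative result. If it includes both zero and such a deficit, you need more larvae.

6. Compare bout frequency and swimming speed, since a normal proportion of correct turns could conceal a general reduction in movement.

7. Show every larva's score alongside representative stacks and the number of cells removed.

If the interval is as narrow as you expect, write that removing the cluster caused no meaningful loss of turning to these gratings one day later. As with any lesion, other cells may compensate, so keep the claim to what larvae can do without the cluster.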